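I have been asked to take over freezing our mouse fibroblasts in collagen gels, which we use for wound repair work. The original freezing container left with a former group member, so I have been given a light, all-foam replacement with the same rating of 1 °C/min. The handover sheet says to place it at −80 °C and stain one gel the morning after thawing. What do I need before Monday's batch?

The replacement is light and all foam, so it has little thermal mass. It may be fine, but identical ratings can hide roughly threefold differences in cooling time. I'll log a dummy vial of freezing medium in the loaded container over four runs, looking for about 30 minutes between −10 and −40 °C. If it runs fast, I'll insulate it and retest. The morning stain could pass injured fibroblasts, so I'll also follow trial gels to day four beside unfrozen ones, watching for late death, halted growth and weak secretion.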